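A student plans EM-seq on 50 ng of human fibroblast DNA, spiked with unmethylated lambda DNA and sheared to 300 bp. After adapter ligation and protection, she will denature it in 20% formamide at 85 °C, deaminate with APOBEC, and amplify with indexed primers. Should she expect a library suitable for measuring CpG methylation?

Incomplete deamination might pass for methylation, but the lambda DNA will expose it if it occurs. A subtler question concerns the conventional heating, since a preparation can keep its mass while losing its least robust working parts. Pepsin digests of the milk protein lactoferrin, for instance, can lose much of their antibacterial power when stopped by heat, possibly because active components unfold or aggregate.

For this to matter, the sample must depend on something vulnerable. In low-input EM-seq of 5–10 kb fragments, a single break anywhere between widely separated adapters loses the strand. There, about 67% formamide at 80 °C, carried directly into the APOBEC reaction, improves yield and apparently complexity, probably by reducing breakage.

Her fragments, however, are 300 bp long. Each offers a far smaller target, and this is the size for which the standard conditions were designed. No benefit from changing them has been shown for short reads. She should denature in 20% formamide at 85 °C, continue as planned, and expect a suitable library.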